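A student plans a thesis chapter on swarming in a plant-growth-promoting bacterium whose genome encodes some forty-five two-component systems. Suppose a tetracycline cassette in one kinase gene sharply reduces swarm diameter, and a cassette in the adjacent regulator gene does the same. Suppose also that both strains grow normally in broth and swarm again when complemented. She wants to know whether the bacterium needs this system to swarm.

Question 1. What would her results establish?

They would show that disrupting either gene impairs swarming. They would not show that the system is required. A single knockout removes a function but can also leave an unpartnered protein, and complementation undoes both changes. For BprRS in Burkholderia, either cassette disruption impairs swarming, while disrupting both leaves it vigorous. The cause may be cross-talk with another system or an effect of the construct. She cannot assume her pair behaves likewise, but she should check.

Question 2. What experiment should she run?

She should build the double mutant and assay two independent isolates beside both singles and the parent, reading before the swarms fill the plates. She should set a meaningful defect beforehand. If she chooses a 20% reduction, the double counts as normal only when the confidence interval for its diameter relative to the parent lies wholly above 0.80. Intermediate results or disagreeing isolates call for more replicates and a search for secondary mutations. If she suspects the cassettes, unmarked in-frame deletions are the first thing to try. Every defective mutant should be complemented, with empty-vector controls and continued selection, since plasmids can disappear quickly.

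Question 3. How should she act on the outcome?

If only the singles are defective, she should return each gene alone to the double before blaming the leftover partner. This may need a single-copy or inducible construct. If the defect returns, phosphorylation-site variants are a first probe of the mechanism. Any expression profiling should draw its candidate regulon from the double against the parent, treating changes confined to the singles as possible side effects.

Without a double, she should report only the effects of the individual disruptions. With a defective double that both genes rescue, she should call the system required. With a double that matches the parent, she should call it dispensable under her conditions.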